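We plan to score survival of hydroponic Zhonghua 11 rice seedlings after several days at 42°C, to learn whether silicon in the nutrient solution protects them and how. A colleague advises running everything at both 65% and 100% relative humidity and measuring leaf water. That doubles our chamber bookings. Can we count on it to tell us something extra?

Yes. It shows how much of any benefit depends on dry air.

Survival reflects both heating and water loss. Water loss is driven by the vapor pressure deficit, which for a leaf at air temperature is saturation pressure × (1 − RH/100). At 65%, that gives 3.8 × 0.35 ≈ 1.3 kPa at 28°C, but 8.2 × 0.35 ≈ 2.9 kPa at 42°C. Shoots then dehydrate despite submerged roots, so one humidity mixes two stresses.

Setting RH to 100 brings the deficit near zero. These seedlings then survive better, and a water-conserving mutant loses part of its lead. However, any milder treatment can shrink a gap by letting nearly everything live, so you also need leaf water.

Heat treated and untreated seedlings at both humidities, long enough to kill some in each, logging leaf and solution temperatures. Through 36 hours, measure relative water content as 100 × (fresh − dry weight)/(turgid − dry weight), soaking leaves overnight for turgid weight. If silicon keeps leaves wetter at 65% and helps less at saturation, credit part of its benefit to water conservation.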